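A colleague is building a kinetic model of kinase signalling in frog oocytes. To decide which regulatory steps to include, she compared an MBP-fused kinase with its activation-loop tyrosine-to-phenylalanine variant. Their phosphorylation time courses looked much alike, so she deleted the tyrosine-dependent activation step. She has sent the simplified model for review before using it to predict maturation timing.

The deletion rests on one fusion protein, and every prediction inherits that weakness. A variant that looks healthy on MBP can lose almost all activity on GST while the parent enzyme works on both. Additional time courses would only sharpen the MBP estimate.

Before fitting anything, she should make parent, variant and kinase-dead proteins side by side under both tags, plus cleaved, tag-free samples. She needs linear rates of self-phosphorylation and substrate phosphorylation at equal molar enzyme. Each format then yields (variant − dead) / (parent − dead), to be judged against variation among independent preparations.

Consistently retained activity would show that the substitution is tolerated in vitro. If formats conflict, she should keep both model versions and examine aggregation, stability and loop phosphorylation. Too little is known to declare either tag correct.

Even an active variant may fail in cells. Dropping the step is safer after native-promoter rescue in a null background, compared with wild type at similar protein levels. Modelling it as phosphorylation would require detecting that modification directly.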